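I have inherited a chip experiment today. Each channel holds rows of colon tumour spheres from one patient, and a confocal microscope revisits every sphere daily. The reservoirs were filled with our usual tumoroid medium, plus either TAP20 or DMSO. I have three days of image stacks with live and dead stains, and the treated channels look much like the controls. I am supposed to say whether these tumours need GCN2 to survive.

First I need to know what was in those reservoirs. Our recipe lists Y-27632, a ROCK inhibitor that we add to keep cells alive. It can also wipe out the core death that GCN2 inhibition otherwise produces within three days. Every channel received it, so their agreement cannot reassure me. For now I can only write "no killing detected in the presence of Y-27632; sensitivity undetermined."

I will reload the chip, allow about three days for compaction, and flush out the supplement. Each patient then gets four separately fed channels: DMSO and TAP20, each with and without Y-27632. No washout time is established, so I will record mine. I must also check that withdrawal alone is tolerated and leaves size and compaction comparable. The medium can stay rich, because compact spheres make their own nutrient gradients.

At 72 hours I will stain live and dead cells and outline cores and rims separately. For each region, corrected dead-cell fluorescence is integrated density − (object area × mean background). Each drug channel gets compared with its matching DMSO channel. Extra death only after withdrawal would indicate masking, and I would confirm apoptosis with cleaved caspase-3.

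I also need TP53 genotypes and a responsive wild-type spheroid control, since this killing appears to require functional p53.

What if nothing dies? Then I will check that TAP20 blocks starvation-induced ATF4. Lowering glutamine would only be exploratory, as labs disagree on whether GCN2 inhibition then kills or protects. It would need a starved vehicle channel and knockdown confirmation. I will track growth separately and check that by knockdown too, since GCN2 can support proliferation without ATF4 and compounds differ.

The evidence for masking is thin, and findings vary between labs. The four channels will tell me whether it applies here.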